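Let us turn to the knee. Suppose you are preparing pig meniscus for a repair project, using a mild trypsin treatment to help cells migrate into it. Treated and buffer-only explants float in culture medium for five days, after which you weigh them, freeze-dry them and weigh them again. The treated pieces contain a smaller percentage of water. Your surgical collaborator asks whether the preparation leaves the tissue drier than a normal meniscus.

It is tempting to say yes, but your controls have been soaking for five days, and you have not measured a normal meniscus.

Think of another fibrous tissue, the outer annulus of the intervertebral disc. In culture, its controls can rise above their fresh water content, making papain-treated tissue seem dehydrated when it is close to native. Support for this is slim, findings differ among labs, and meniscus may behave differently. Find out by running a few fresh pieces against cultured controls.

Then allocate pieces from every pig at random to three groups: dissection day, buffer and trypsin. Match the anatomical zone and the rinsing, since even washing can add water. Weigh promptly, dry to constant mass, and divide the mass lost by the wet mass. Estimate all three pairwise differences, allowing for pig and for multiple comparisons.

If trypsin pieces fall below fresh ones, tell your collaborator they are drier. If controls rose and the trypsin-minus-fresh interval sits inside a margin you chose beforehand, say that treated pieces lacked the swelling, which does not prove protection. If the groups moved in opposite directions, report both changes.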